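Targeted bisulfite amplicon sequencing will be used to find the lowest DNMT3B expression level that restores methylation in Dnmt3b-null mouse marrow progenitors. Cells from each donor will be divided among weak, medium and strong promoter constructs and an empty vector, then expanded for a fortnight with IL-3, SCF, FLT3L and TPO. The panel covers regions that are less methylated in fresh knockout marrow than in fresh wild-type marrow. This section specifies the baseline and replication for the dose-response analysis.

The customary curve takes fresh knockout marrow as zero, which would credit every construct with methylation gained simply through culture. These cells still have DNMT3A, which probably stays plentiful in cytokines. Unlike Dnmt3a-null cells, they partly remethylate without any transgene, so even an ineffective dose could look sufficient. Amplicons will register this gain just as genome-wide sequencing does.

Zero will instead be C, the same donor's empty-vector value at harvest. Each dose will be scored as (treated − C)/(W − C), where W is the fresh wild-type mean.

Before fixing donor numbers, we will run an empty-vector pilot for the whole fortnight and calculate f = (C − M)/(W − M), with M the fresh knockout mean. The size of the drift is poorly established, so if the pilot fails we will assume 0.5, the cautious end of a guessed range of 0.25 to 0.5.

Power will rest on each dose's expected margin above C. Halving the available window roughly quadruples the donors needed at equal variance, and the weak promoter may require more still.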